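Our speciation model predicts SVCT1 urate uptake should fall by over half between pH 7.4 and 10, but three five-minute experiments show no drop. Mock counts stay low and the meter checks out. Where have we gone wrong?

My best bet is the model. SVCT1 takes up urate about equally well at pH 7.4 and 10 over five minutes, so no drop is what I'd expect. Your model presumably assumes that uptake follows the bulk monoanion concentration, which isn't safe here, though the reason for the tolerance is unknown. Faster transport at alkaline pH could offset the loss of monoanion. The prediction also hinges on the second pKa: 9.8 leaves about 39% monoanion at pH 10, whereas the commonly quoted 10.3 leaves 67%. Drop the speciation correction and report the mock-subtracted uptake ratio with a confidence interval, since three experiments could miss a modest change.

Next, confirm that the cells are seeing pH 10, even with a good meter. HEPES and phosphate barely buffer there, and warming and CO2 absorption lower the pH. Measure the complete solution from spare wells at assay temperature, at zero and five minutes. If it drifts, use fresh, bicarbonate-free medium with 20 mM CAPS and matched sodium.

Finally, saturation or a plateau could hide a drop. Try about 10 µM urate at one, two and five minutes, and compare initial slopes.

If those checks pass, refine the model by running pH 7.4, 8.5, 9.5 and 10 with mock and sodium-free controls, then dose curves at both extremes as solubility allows. Equal tracer uptake shows only that Vmax/Km is similar, and both could have shifted. If sodium-dependent uptake stays flat, report that, though it wouldn't by itself prove that the dianion is transported.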